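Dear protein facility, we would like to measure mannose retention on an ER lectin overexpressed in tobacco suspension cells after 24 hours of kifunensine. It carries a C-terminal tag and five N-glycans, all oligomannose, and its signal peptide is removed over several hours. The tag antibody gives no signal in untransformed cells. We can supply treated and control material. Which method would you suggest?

Dear colleagues, cross-reacting plant proteins would be most people's first concern, but your blank untransformed cells answer that.

What affects our choice is that your protein matures by two routes, both of which alter its size. When separate processes yield equally large products, a sizing method pools them, usually under the name you had in mind. Transcription researchers see this when a polymerase overruns a stop and makes an RNA just as long as one from a different start site.

For your lectin, untrimmed mannose could add 0.8–3.2 kDa and a lingering signal peptide about 2–4 kDa. If treatment favours the uncleaved chain, a plain blot would exaggerate mannose retention.

We don't know that it will in tobacco. However, the shift of overexpressed mammalian EDEM1 after long kifunensine exposure is not abolished by removing N-glycans, and delayed cleavage is one unproven explanation. We therefore suggest denaturing both lysates and blotting each with and without PNGase F, which removes oligomannose glycans. We will load the digests side by side and verify that they are complete. If they align, the shift belongs to N-glycans. Otherwise, we will deduct the remaining gap from the original to estimate the glycan share, and use N-terminal mass spectrometry to look for the signal peptide.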